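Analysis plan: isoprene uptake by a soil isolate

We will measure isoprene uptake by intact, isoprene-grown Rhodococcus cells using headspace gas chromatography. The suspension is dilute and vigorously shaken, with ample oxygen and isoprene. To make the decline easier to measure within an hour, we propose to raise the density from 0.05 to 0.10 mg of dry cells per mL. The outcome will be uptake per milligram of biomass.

Double the density as proposed, and divide each uptake rate by the biomass actually in that vial. Keep the liquid volume, starting isoprene, temperature and shaking the same throughout. Fit the initial linear decline in total isoprene per vial, subtract the loss from cell-free vials, and express the result as nmol per minute per mg of dry cells.

Adding more catalyst can backfire in a different arrangement, where purified oxygenase is put into a fixed quantity of lysate that provides its partner proteins. With iron-deficient Rhodococcus isoprene oxygenase in propyne-treated lysate, about 0.1 mg per mg of lysate protein recovers the starting rate, and 0.25 mg recovers less. That arrangement calls for a dose series reaching down to small additions.

Here the material being added is whole cells. Each carries its own oxygenase, reductase, ferredoxin and coupling protein, so their proportions stay the same when the density doubles. In a dilute, well-aerated suspension, uptake per vial should approximately double while uptake per milligram holds steady. We will use 0.10 mg per mL and normalize to biomass as usual.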